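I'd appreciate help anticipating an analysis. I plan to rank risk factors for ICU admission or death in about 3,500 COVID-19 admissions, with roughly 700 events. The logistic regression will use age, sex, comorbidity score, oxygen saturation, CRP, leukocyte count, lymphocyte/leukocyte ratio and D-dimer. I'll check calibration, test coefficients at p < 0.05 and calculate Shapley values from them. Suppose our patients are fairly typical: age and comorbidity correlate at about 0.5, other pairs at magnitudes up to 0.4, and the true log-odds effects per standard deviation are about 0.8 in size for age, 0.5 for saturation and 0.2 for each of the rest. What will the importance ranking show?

Each predictor's effect has to pass from the patients' outcomes into a coefficient, and then into a Shapley value, so let's see where credit could go astray. At the fitting step, 700 events for eight predictors gives you plenty of information, but correlated predictors can trade credit, with some of age's effect landing on comorbidity or CRP's on leukocyte count.

That trading widens uncertainty without systematically transferring the effect, provided both variables are in a correctly specified model. A correlation of 0.5 inflates variance by about 1.33, or standard errors by 15%. Allowing for the other correlations, I would roughly expect standard errors of 0.05 to 0.06 per standard deviation. Your gaps of 0.3 between tiers are then around three to four standard errors of a difference. You would need correlations nearer 0.9 to blur them seriously.

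At the Shapley step, the usual linear calculation on the log-odds scale multiplies each coefficient by the patient's distance from the predictor's mean. Averaging absolute values discards direction and units, leaving about 0.8 times the standardized effect for a roughly normal variable. Distribution shape changes that multiplier: it is near 1 for evenly split sex and lower for skewed D-dimer. This can shuffle equal effects, but is very unlikely to bridge the gap between 0.2 and 0.5.

You should therefore see age first, oxygen saturation second and the other six clustered well behind, with mean absolute Shapley values of roughly 0.65, 0.4 and 0.1 to 0.2. Age and saturation will be overwhelmingly significant, and most or all of the others should reach p < 0.05. Report those six as a tier, since their internal order will mostly reflect sampling noise and distribution shape.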